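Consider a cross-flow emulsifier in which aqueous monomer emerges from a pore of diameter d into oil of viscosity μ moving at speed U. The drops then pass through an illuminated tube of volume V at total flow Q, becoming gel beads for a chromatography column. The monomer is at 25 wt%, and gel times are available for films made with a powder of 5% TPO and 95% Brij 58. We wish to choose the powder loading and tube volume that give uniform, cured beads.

A growing drop of diameter D feels drag of order μUD and is held by a force of order γd, where γ is interfacial tension. Equating them gives D/d ≈ 1/Ca, up to a constant, with Ca = μU/γ. As Ca grows, drops shrink and orderly detachment gives way to jetting.

A powder loading w supplies surfactant at 0.95w, lowering γ and raising Ca. Thus a loading that suits films, even 0.1 wt%, can destroy uniformity.

Cure, however, also depends on monomer concentration and exposure, t = V/Q. Increasing V leaves the force balance unchanged. It follows that we should minimize w and compensate downstream.

Keep 25 wt% monomer, reduce w tenfold at a time, and select the lowest value that gels reliably, or 0.001 wt% by default. Then set V = Qt, taking t as the greater of 20 minutes and ten film gel times. For 6 mL/h and 20 minutes, V is 2 mL.

This argument predicts no exact threshold, and the starting values come from another geometry. Verify conversion by FTIR and a coefficient of variation below 10% across about 100 diameters.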